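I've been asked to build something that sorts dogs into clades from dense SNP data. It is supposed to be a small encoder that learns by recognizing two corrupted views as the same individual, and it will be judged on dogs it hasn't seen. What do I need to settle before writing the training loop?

The corruption is unspecified, and it matters. Masking alone, even heavy masking, gives about quadruple the error of allele flipping. I'll mainly flip, turning 0 or 2 into 1 and 1 randomly into 0 or 2, at per-view rates up to 0.99, then add masking.

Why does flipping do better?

Nobody knows. It might limit overfitting by disturbing genotypes more strongly.

I'll score masking, flipping and both on held-out dogs by their three nearest training neighbors. If flipping's lead exceeds the variation between seeds, I'll keep it. Otherwise, I'll take the best performer.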